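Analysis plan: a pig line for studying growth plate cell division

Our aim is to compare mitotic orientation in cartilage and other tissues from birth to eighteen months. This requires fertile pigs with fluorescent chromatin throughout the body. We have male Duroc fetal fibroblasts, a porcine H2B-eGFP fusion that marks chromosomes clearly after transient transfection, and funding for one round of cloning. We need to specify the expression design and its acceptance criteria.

The usual first choice would be to drive the fusion from CAG, pick the brightest cells and accept the line when vigorous piglets arrive. Those criteria miss a severe neurological disease that can emerge at three to five months, long before our final time point. Too much histone fusion is the leading explanation, although dose has not been separated from other construct differences.

We will therefore let the beta-actin gene drive expression. A circular donor will carry an encephalomyocarditis virus IRES and H2B-eGFP between homology arms of about 1 kb each, for Cas9 insertion into the ACTB 3′ untranslated region. It will contain no promoter, extra polyadenylation signal, drug marker or intact guide target.

Acceptance has three stages.

1. Colonies must have two correct junctions, a remaining wild-type allele and even nuclear fluorescence. About half the CAG intensity is expected and suffices for viewing mitosis.
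2. GFP must coincide with DAPI in frozen sections, including cartilage.
3. Founders and their heterozygous offspring must walk normally well past five months before we enlarge the herd.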